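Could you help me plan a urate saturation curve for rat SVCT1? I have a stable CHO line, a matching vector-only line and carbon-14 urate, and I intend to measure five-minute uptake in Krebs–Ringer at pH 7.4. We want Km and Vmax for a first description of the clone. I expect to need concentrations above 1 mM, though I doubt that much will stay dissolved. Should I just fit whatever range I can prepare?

If your soluble range lies well below Km, the points will form a nearly straight line, which fixes Vmax/Km but neither constant separately. I would first see whether you can work at pH 10, where millimolar urate dissolves.

That may sound unusable, given urate dianion formation and the stress on cells. Yet human and mouse SVCT1 in HEK293 cells can take up tracer urate about as fast at pH 10 as at pH 7.4 over five minutes. Nobody knows why, and the rat protein in CHO cells may behave differently, so spend a plate or two finding out.

1. Prepare your usual buffer and Krebs–Ringer containing 20 mM CAPS at pH 10. Match the sodium, counting any added during titration.

2. Measure five-minute uptake of 10 µM labelled urate in both lines in each buffer. Subtract the vector-only value at the corresponding pH.

3. Check that the pH holds through the incubation and that the cells stay intact, for example by dye exclusion.

4. If net uptake is similar and those checks pass, prepare a series up to 1.5 mM urate, all at pH 10. Confirm that uptake is linear through five minutes at both ends of the range.

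5. Run the series, subtract background at every concentration, and fit v = Vmax × S/(Km + S), where v is net rate and S is urate concentration. Give confidence intervals. This range takes human SVCT1 only to about half of Vmax, so your constants could also be loose.

6. Describe them as pH 10 constants, since matching tracer rates show only that Vmax/Km is similar. If you want to discuss physiological affinity, compare the buffers again at about 500 µM urate. A difference there means the kinetics have shifted.

Let the pilot decide. If activity and cells both hold up, run the curve at pH 10. If either fails, stay at pH 7.4 and report clearance, v/S, over the soluble range.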